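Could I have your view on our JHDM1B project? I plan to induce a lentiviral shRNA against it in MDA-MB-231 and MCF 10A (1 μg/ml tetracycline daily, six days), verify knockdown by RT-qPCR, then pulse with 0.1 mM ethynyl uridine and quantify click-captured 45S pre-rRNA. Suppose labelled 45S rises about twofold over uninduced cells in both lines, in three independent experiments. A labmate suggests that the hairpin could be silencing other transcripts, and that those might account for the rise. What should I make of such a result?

Your labmate's concern deserves weighing, because a hairpin can repress many transcripts through its seed sequence. Those targets would largely be shared between the two lines, so agreement between them doesn't exclude it, and neither does RT-qPCR for JHDM1B. To explain your result, though, the unintended silencing would have to double ribosomal RNA synthesis in cells that are already growing. Off-target stress more often lowers it. JHDM1B is also a nucleolar demethylase that represses rDNA transcription, so a rise is just what its loss predicts. An accidental target producing the same effect is possible, but much less likely.

I also considered the tetracycline, since only the induced cells receive it. It can inhibit mitochondrial translation, but at 1 μg/ml that effect should be modest, and any resulting energy stress would tend to reduce RNA polymerase I activity. It is a poor candidate for a twofold increase. Ethynyl uridine, the click reagents and the capture beads are common to both arms, so their side effects should largely cancel.

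The six days of culture could matter if the two arms reach different densities. MCF 10A is contact inhibited, and crowded controls would make the induced cells look more active. That would require a visible difference in confluence, however, and would explain the much less contact-sensitive MDA-MB-231 poorly. Pulsing subconfluent cultures at the same interval after feeding takes care of it.

With knockdown confirmed, I would read the result as increased 45S synthesis following loss of JHDM1B, consistent with it restraining rDNA transcription in both the tumour and the non-transformed line. Keep the pulse short so that the signal mainly reflects synthesis rather than processing. A second, non-overlapping hairpin or an shRNA-resistant rescue would answer your labmate formally, and I would expect it to support your interpretation.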